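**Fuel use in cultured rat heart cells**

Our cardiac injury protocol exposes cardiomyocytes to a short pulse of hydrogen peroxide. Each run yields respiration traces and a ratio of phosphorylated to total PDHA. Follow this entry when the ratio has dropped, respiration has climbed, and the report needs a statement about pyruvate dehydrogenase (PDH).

Despite appearances, PDH has probably slowed.

1. Withhold any claim of activation. Three cysteines on its DLAT subunit can oxidize reversibly and inhibit even dephosphorylated enzyme, while burning glutamine can account for the added respiration.
2. Prepare treated and control mitochondria in reductant-free buffer containing phosphatase inhibitors, because reducing agents could remove the effect you are seeking.
3. Assay PDH and divide the rate by protein content, so that preparations are comparable.
4. Report the direction you measure. Results elsewhere are inconsistent, so inhibition needs checking in these rat cells.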